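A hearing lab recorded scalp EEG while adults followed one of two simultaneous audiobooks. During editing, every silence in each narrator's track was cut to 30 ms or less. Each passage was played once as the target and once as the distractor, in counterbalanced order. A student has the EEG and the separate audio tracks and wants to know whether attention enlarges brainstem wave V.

**1. When can deconvolution suggest a false brainstem attention effect?**

It can when either track contains long pauses. Even 500 ms gaps evoke cortical offset and onset responses that depend on attention. Deconvolution smears these into a slow shift across zero lag, putting equal waves on unequal baselines. The remedy is to zero the EEG during either talker's long pauses beforehand.

**2. Should the student zero any EEG?**

No. These silences last 30 ms at most, so there are no long gaps to mask, and discarding signal could only weaken the estimate. Identical passages also served in both roles, so differences between stories cannot pass for attention.

**3. How should the analysis proceed?**

Filter the EEG causally at 30–2000 Hz, epoch it, and correct clock drift. Deconvolve it against each track's modeled auditory nerve firing rate, weighting trials by inverse EEG variance, and correct for the model's latency. With baselines agreeing, compare the attended and ignored maxima at 4–9 ms. Confirm attention through an enhanced cortical negativity near 100 ms, and assess a null result with a Bayes factor.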